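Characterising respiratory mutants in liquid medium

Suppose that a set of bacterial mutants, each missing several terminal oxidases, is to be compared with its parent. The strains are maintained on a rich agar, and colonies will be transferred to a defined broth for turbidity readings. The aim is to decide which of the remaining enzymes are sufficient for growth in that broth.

A flask that stays clear may reflect the plate that supplied its cells. Bordetella bronchiseptica with Cta1 as its sole cytochrome oxidase can fail in Stainer-Scholte broth when taken from Bordet-Gengou blood agar. Restreaked first on Stainer-Scholte agar, it grows, reaching roughly the parental rate when shaken in air. It should always be started this way. Changed gene expression might make the cells sensitive to their former medium, or small colonies might deliver too few living cells, while a mutation elsewhere in the genome is an unlikely third candidate.

For any other mutant that fails to start, grow it and its parent on both the usual agar and a solidified form of the broth. Wash the cells and inoculate triplicate cultures at matched low and high densities, verified by viable counts. Follow them for 72 hours before judging the mutant unable to grow. If washing or a heavier inoculum is enough, change the inoculum. If only cells from the solidified broth grow, add that passage for every strain in the comparison.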